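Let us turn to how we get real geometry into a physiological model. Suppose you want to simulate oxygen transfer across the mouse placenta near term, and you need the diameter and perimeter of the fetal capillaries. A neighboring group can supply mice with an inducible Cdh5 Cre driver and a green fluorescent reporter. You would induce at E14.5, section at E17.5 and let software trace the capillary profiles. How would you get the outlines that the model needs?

Most of you would tell the software to find green rings. But remember that two circulations run through the labyrinth. Fetal blood flows inside endothelium, while maternal blood flows through spaces bordered by trophoblast. Your rule works only if that trophoblast stays dark.

We know of a case where it does not. Pulse Cdh5-CreERT2; Ai14 mice with 4-hydroxytamoxifen at E10.5, look at E12.5, and you find reporter in sinusoidal giant cells and the first syncytiotrophoblast layer, along with the endothelium. Both kinds of blood space have fluorescent borders. Trace them all, and your model treats spaces that deliver oxygen as vessels that collect it. With our different reporter and later stage, that is a risk we have to check.

So here is what you do. First, collect Cre-positive and Cre-negative placentas from induced dams. Whatever glows in the Cre-negative tissue is background or reporter leak.

Second, image the reporter together with two stains. Use MCT1 at 1:200 for the first syncytial layer. Use Endomucin for endothelium, either the goat antibody at 1:200 or the rat at 1:100.

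Third, inspect cells that have MCT1 and lack Endomucin. If they carry Cre-dependent fluorescence, you have labeled trophoblast. Could you use MCT4 instead? No, because it marks the second layer, which is unlabeled in the case I described, so it would falsely reassure you. Its job is to help you tell the two thin layers apart, at 1:200 alongside MCT1, on a confocal microscope.

Finally, choose what to trace. If the endothelium is well labeled and the MCT1-positive cells are dark, you may use green linings in those samples. If trophoblast is labeled, or you have yet to look, give the software the Endomucin channel, score the reporter within those outlines, and take your diameters and perimeters from them.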